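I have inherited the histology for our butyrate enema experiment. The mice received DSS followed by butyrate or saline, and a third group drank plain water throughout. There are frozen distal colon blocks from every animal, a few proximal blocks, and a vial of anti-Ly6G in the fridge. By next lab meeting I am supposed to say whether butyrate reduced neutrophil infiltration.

Distal colonocytes in mice express Ly6G strongly even when healthy, although proximal epithelium has little or none. My Ly6G count would therefore partly measure surviving lining. If butyrate prevents ulcers, it could look as though it recruits neutrophils.

Could I subtract the water group? I cannot, because those colonocytes may expand or disappear during colitis. An isotype control will not rescue me either, since the antigen is really there.

What I need most is an independent marker and a way to exclude epithelium. I will pilot neutrophil elastase, E-cadherin and DAPI on healthy proximal, healthy distal and inflamed tissue, then section every animal at the same distance from the anus. After assigning epithelial cells, I will count elastase-positive cells lacking E-cadherin and inspect some for lobed or ring-shaped nuclei. Crypt abscesses and intraepithelial neutrophils I will score by hand.

Oedema inflates area, so my denominator will be muscularis mucosae length. This procedure is not benchmarked, and I want to see the water group near zero before I trust it.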